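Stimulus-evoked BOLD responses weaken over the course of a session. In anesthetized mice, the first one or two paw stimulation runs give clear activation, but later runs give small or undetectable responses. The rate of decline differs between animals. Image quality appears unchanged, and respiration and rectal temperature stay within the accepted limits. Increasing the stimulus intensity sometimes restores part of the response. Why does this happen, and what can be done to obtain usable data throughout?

The likeliest cause is drift in anesthetic depth and blood gases. Prolonged isoflurane suppresses responses, and CO2 can accumulate despite an acceptable breathing rate, dilating vessels and leaving less room for a BOLD increase. Next come adaptation to repeated stimulation and deteriorating electrode contact, both of which a stronger stimulus can partly overcome.

To separate these, fit electrodes to both paws and leave one unstimulated until the response fades. A strong response from the fresh paw implicates adaptation or contact, while weak responses from both suggest systemic drift.

For drift, try medetomidine at about 0.1 mg/kg subcutaneously, followed by 0.2 mg/kg/h, with isoflurane reduced to 0.5%. Use about 30% oxygen, monitor saturation and ideally transcutaneous CO2, and start stimulation at a fixed time after induction. If CO2 still climbs, ventilate at around 80 to 90 breaths per minute and adjust against blood gases.

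For adaptation, use 10 to 20 second blocks separated by at least 60 seconds, with five minutes between runs. For contact problems, secure subcutaneous needles, use a constant-current stimulator and check the delivered current. Keep intensity fixed, since raising it recruits pain fibers and blood pressure changes.

If the decline persists and you use a heated floor, measure under the mouse, over the pipes. Skin there can reach noxious temperatures despite a normal rectal reading, which might inhibit paw responses, though the effect on BOLD is unproven. Above about 39 °C, warm the surrounding air so the floor can run cooler. Failing that, put essential runs first, counterbalance conditions, include time since induction in the model, and split the experiment across shorter sessions.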